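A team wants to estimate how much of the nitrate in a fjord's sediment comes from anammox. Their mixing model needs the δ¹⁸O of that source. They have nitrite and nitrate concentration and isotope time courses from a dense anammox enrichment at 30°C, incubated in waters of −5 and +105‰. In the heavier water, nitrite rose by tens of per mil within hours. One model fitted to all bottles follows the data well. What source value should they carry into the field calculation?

A real isotope effect is the same whatever the water's δ¹⁸O, so estimates that change with the water reveal a model error.

**1. Can the existing fit supply the source value?**

It cannot yet. The source is δnitrate ≈ ⅔δnitrite + ⅓δwater − E, where E = ⅔εoxidation + ⅓εwater combines nitrite oxidation and water incorporation. The quick rise in nitrite signals rapid oxygen exchange with water. Heavy water amplifies any exchange the model misses, and the fitted effects absorb it. Although E is better constrained than its components, it can still be biased. Fitting both extremes together blends that bias into the source value, and from there into the anammox share.

**2. What should they do first?**

They should split each biomass batch across unlabelled, +25, +55 and +105‰ waters in triplicate. Their isotope mass balances should include exchange as k(δwater + εeq − δnitrite), with the equilibrium offset εeq fixed near 12‰ at 30°C and k equal to a measured abiotic rate plus a fitted biological rate.

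Above all, they should fit every bottle alone and plot each parameter, including E, against water δ¹⁸O. Only trend-free results justify pooling. If there is drift, they should refit at a series of fixed, shared k values to see whether it disappears. They should also allow either sign for each effect and compare posteriors with priors, since an unmoved estimate mostly repeats an assumption.

**3. What goes into the fjord calculation if drift persists?**

They can reasonably use E from near-natural water with the field nitrite and water values, then recalculate the share across the full range of E and report that spread as model uncertainty. Each 1‰ error in E shifts the source by 1‰. The heavy bottles mainly constrain exchange, whose rate needs reassessing at sediment cell densities. Missed exchange remains an unconfirmed explanation, and even unlabelled estimates may be biased.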